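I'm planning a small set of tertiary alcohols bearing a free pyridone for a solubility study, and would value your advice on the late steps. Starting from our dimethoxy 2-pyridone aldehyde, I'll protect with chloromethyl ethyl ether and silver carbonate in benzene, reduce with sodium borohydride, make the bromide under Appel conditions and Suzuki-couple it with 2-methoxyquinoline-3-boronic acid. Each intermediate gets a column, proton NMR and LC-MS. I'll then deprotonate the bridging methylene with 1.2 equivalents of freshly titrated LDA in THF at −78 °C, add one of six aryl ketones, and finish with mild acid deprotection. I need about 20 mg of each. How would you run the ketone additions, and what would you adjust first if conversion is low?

Your addition is essentially bedaquiline chemistry, which works when the methylene sits between two aromatic rings that tolerate LDA. Yours should qualify if the ethoxymethyl group is on oxygen. Silver carbonate in benzene favours that outcome with ordinary alkyl halides, but a chloromethyl ether is much more reactive, and the resulting acetal can potentially migrate to nitrogen. I still think O-protection is more likely, especially if a methoxy group flanks the nitrogen, but I wouldn't assume it.

The N-protected isomer has the same mass and a similar proton spectrum, and could pass through reduction, bromination and coupling unnoticed. The trouble might appear only with LDA, where it could undergo competing metalation or give an anion too delocalised to add productively. You would then be optimising conditions on the wrong compound.

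The other substantial risk is reversibility. A stabilised anion and an aryl ketone give a crowded alkoxide that can fall apart on warming, returning both starting materials as though deprotonation had failed. Insufficient base is less likely with freshly titrated LDA and no free NH, and a large excess would consume any enolisable ketones. Dehydration during deprotection also worries me less, since the O-acetal should cleave under much milder conditions.

Before carrying material forward, run an HMBC on the protected aldehyde. The protecting group's isolated methylene carbon, located from the ethyl protons, should be near 90 ppm on oxygen or around 75 ppm on nitrogen, where its protons would also correlate with both carbons flanking that nitrogen. With the O-isomer confirmed, try one ketone on about 100 mg of substrate, allowing for modest yield and diastereomers. Deprotonate for an hour at −78 °C, add 1.2 equivalents of ketone in THF, stir for two hours and quench with acetic acid in THF before any warming. If conversion is low, adjust temperature control first, precooling both solutions and adding them slowly.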